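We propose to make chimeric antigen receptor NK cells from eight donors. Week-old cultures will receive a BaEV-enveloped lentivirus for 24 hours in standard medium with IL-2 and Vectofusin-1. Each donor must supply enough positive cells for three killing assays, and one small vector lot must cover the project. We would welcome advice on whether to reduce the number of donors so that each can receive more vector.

This budget treats dose as adjustable and the surrounding fluid as fixed. When the surroundings make delivery inefficient, extra material is an expensive way to compensate. Your fluid, at about 0.8 centipoise (cP), is too thin for efficient NK transduction, possibly because vector and receptor part too soon. You could sacrifice biological replicates for little gain.

Methylcellulose at 3 cP should give around five times the transduction of plain, enhancer-free medium with this envelope, whose receptors are abundant on NK cells, without detectably impairing viability or killing. Calibrate it at 37°C, aim for 3 cP in the complete mixture and no thicker, and wash at 24 hours. Drop the Vectofusin-1, which is weaker and adds nothing in combination. Titrate the vector downward in a pilot, and set the donor number from viable positive cells on day nine.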